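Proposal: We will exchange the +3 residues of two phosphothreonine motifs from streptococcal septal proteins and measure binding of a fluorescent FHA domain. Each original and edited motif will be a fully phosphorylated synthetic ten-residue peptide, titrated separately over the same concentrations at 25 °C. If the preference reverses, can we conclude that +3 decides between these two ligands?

Review: This proposal credits a short motif with the choice of a partner. That can mislead when partners offer additional surfaces or differ in supply, since either could outweigh the motif. These are the suspected reasons why an FHA sensor in cells can stay with its target after a swap, and ignore the recipient.

Both require something missing here. A ten-residue peptide has no surrounding protein to touch, and the titrations supply equal amounts of phosphothreonine.

Motif swaps cannot promise a change of target in cells, but they do answer this question. Run the four titrations as written and compare dissociation constants. A reversal would show that +3 decides between these peptides.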